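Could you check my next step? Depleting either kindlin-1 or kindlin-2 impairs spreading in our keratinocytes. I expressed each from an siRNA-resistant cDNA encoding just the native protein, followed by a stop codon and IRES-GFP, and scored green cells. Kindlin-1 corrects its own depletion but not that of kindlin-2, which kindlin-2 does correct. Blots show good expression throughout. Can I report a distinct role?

Go ahead and report evidence for a kindlin-2-specific role in spreading. A failed swap needs repeating when the protein carries a tag, which can spare its own function while preventing it from covering for a relative. Your GFP is translated separately from the IRES, so the kindlin-1 you tested is already untagged. Plot each rescue against control and unrescued cells, show the blots and both self-rescues, and limit the claim to spreading in these cells at the expression levels tested.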